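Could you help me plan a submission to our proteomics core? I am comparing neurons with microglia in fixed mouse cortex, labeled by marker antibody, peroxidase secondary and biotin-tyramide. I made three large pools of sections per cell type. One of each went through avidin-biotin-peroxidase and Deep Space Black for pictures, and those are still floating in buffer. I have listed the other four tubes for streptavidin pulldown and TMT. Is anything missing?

Add the two stained pools. Their proteins can still be captured, and having two replicates instead of three nearly doubles your confidence intervals. Sonicate all six separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour, which probably strips off the avidin. Dilute to 2% SDS for capture and give each its own channel. The supporting evidence is modest, so confirm that stained pools cluster with their unstained partners. Model staining or exclude them only if they shift consistently beyond replicate scatter.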